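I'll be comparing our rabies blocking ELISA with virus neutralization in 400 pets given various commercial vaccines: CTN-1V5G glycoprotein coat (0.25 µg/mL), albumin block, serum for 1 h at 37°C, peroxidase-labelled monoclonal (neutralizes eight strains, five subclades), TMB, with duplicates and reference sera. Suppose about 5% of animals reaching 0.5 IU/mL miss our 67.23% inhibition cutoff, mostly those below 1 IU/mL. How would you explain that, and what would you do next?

The location of the misses is the main clue. Below 1 IU/mL, these animals are within a twofold step of the threshold, and neutralization titres can vary by roughly that much between runs. Add some ELISA imprecision and a few will inevitably land on opposite sides of the two cutoffs.

Could the different vaccine strains be responsible, given that we measure competition with one monoclonal? Its broad neutralization suggests a conserved epitope, and polyclonal sera can also block it by binding nearby. A serious mismatch should produce misses at high titres too, which isn't the main pattern. Individual differences in epitope preference would mostly tip the weak sera.

So I'd read this as ordinary disagreement near the threshold, with about 95% sensitivity relative to neutralization. I'd repeat the discordant sera and some concordant borderline ones in both assays, then use the spread to define an equivocal zone around 67.23%. Keep the cutoff, send equivocal samples for neutralization, and recommend a booster for animals confirmed below 0.5 IU/mL.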